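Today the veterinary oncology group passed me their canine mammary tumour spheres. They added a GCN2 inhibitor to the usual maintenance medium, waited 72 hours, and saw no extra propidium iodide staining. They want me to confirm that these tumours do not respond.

I should check their recipe for Y-27632, which can hide core killing. I will wash compact spheres, repeat drug and vehicle with and without it, and compare core death after three days, provided withdrawal itself is tolerated. Rich medium will do, since cores deprive themselves. I also need TP53 status, because killing seems to require functional p53. Blockade of starvation-induced ATF4 will verify drug activity. Glutamine restriction stays exploratory, as inhibition there may kill or protect. Evidence is limited and labs disagree, so I must test whether this applies to dogs.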